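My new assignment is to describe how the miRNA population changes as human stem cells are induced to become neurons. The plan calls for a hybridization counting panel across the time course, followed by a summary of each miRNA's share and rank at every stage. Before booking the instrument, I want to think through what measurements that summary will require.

My first instinct is to count everything and confirm the biggest hits. But that only tests miRNAs the panel can see. The nCounter human v1 kit misses miR-124 in one iPS line during the opening days of Neurogenin induction, for an unknown reason, while qPCR suggests it makes up around four-fifths of the neuronal profile. An omission that large would multiply my other shares by about five and put the wrong miRNA first. With another kit or line I cannot assume the same gap, but I should check.

The essential thing, then, is a list of what each cell state ought to express, written independently of the counts. I will save RNA from every time point, compare my list with the probes and raw data, and take the missing or background-level entries to qPCR. Whatever appears only there, I will treat as present.

To get it onto the panel's scale, I need a minimum of two anchors that are comfortably above background on both platforms. I will run them on the same RNA as the targets, with controls that leave out reverse transcriptase.

Next I will normalize to the panel's positive controls and see whether detected miRNAs change by the same factors as in qPCR, using ΔΔCq against 5S rRNA. I must not read agreement as proof of the shares, because a steady bias drops out of fold changes.

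For every sample, each anchor then gives me an estimate: its counts × 2^(anchor Cq − target Cq). I will put the mean into the table, retain the range, and work out totals, shares and ranks again. This is a usable fix, though not shown to beat alternatives, and it assumes near-doubling and comparable assay and probe responses.

My summary rests on ranks, so I will also run synthetic RNA curves, use their ratios in the conversion, and check the order anchor by anchor. I am booking qPCR alongside the panel, and every figure will identify added values as qPCR-derived estimates.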